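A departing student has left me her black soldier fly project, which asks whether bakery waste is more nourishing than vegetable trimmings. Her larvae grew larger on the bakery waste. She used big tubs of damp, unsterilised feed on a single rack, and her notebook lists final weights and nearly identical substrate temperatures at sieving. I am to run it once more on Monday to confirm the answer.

What did those larvae experience before sieving? One feed may warm early and another late, opening a gap that can exceed 20 °C and vanish by the end. Mild warmth could have helped the winners, or overheating could have held back the losers. Her last readings exclude neither.

From Monday's setup onward, I will record each tub's core temperature and a sample weight every day, then compare the height, timing and length of any peaks against growth. Unless the temperature histories are alike, I cannot credit nutrition alone.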